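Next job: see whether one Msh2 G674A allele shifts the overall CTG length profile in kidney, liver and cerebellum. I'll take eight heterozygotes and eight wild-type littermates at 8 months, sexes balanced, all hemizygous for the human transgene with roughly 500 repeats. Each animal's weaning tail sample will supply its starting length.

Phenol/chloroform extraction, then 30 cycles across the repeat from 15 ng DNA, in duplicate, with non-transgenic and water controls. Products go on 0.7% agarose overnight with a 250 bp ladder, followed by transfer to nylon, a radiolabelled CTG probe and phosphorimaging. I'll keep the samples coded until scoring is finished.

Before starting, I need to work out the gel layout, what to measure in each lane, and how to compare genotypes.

Let's follow the DNA. Our repeat is only about 1.5 kb, so extraction should barely shear it. PCR favours shorter alleles and adds stutter, which will understate rare large expansions. But 15 ng supplies roughly 2,500 transgene copies, and both genotypes share the bias, so a bulk shift should survive.

Reannealing can also create slipped structures that migrate oddly. These would have to rival the tissue smear to mislead us, and a tight weaning band would argue against that. Nylon retains these sizes well, while the probe gives longer repeats more signal. That reweights the profile in both groups, so we treat it as relative.

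We have 128 sample lanes, so we can run eight gels, each carrying one heterozygote and one same-sex wild type. We keep each animal's duplicated tail and tissues together, add both controls, and put ladders at the edges and centre, recording their positions before transfer. From unsaturated, background-subtracted profiles, we convert migration to repeats after subtracting the flanks. Our main measure is the intensity-weighted median minus that animal's tail value, with the 10th and 90th percentiles capturing spread. We average duplicates and compare eight animals against eight per tissue, allowing for starting length and gel. Shifts below roughly 10 to 20 repeats may go unresolved.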